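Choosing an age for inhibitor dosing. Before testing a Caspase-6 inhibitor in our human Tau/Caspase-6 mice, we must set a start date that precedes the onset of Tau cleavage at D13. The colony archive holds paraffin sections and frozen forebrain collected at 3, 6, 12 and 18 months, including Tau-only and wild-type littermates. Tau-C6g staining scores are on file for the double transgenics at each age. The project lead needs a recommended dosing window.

Every score on file comes from Tau-C6g on paraffin sections, where this antibody can label mouse brain with no epitope at all. A window based on those scores might track an unrelated target. Establish cleavage by denaturing western blot before scheduling treatment.

1. Extract forebrain from every age and genotype in RIPA with protease and phosphatase inhibitors. Wild-type tissue exposes cross-reacting bands, and Tau-only tissue supplies the baseline.
2. Combine about 200 ng of recombinant human Tau with 330 ng of active Caspase-6 for one and four hours at 37°C, reserving undigested material. This pair defines a real signal.
3. Hold a human Tau lysate at 95°C for five minutes, then centrifuge to remove endogenous caspases. Precipitate the supernatant with acetone, redissolve in caspase buffer and digest 100 µg as above. This control matters because the antibody can detect the recombinant product while missing its brain-derived counterpart.
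4. Resolve about 20 µg per lysate by SDS-PAGE with all controls. Incubate with Tau-C6g overnight at 4°C, at a dilution selective for the digested standard. Choose a light-chain-specific secondary, since mouse heavy chains migrate near Tau.
5. Blot in parallel with Tau12 and for total Tau. Loss of the first with retention of the second indicates that digestion worked.
6. Accept only Tau-sized bands absent from wild-type brain and undigested Tau. Require an increase over age-matched Tau-only mice, because the drug targets Caspase-6.
7. Schedule dosing before the earliest accepted age, and mark the date as provisional. Blank lanes at younger ages do not show that cleavage has yet to begin, particularly when the brain digest is also blank.
8. If no age qualifies, report that onset is unknown and choose the window from a separately validated endpoint. This procedure rests on limited, qualitative evidence and has not been shown to detect cleavage occurring in living mice.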